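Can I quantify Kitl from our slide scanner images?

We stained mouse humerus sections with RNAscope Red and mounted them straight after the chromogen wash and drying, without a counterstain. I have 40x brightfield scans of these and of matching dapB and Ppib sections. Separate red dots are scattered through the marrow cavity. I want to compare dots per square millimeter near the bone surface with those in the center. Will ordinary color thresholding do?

Set your color and spot-size thresholds against the dapB scan, then apply them unchanged to the Kitl scans. Ordinary brightfield counting suits these slides.

Marrow causes trouble when hematoxylin darkens its crowded nuclei enough to conceal weak red signal. In that case you would image the fluorescent red product through a TRITC/Cy3 filter before trusting any apparent absence. You used no counterstain, so your dots sit on nearly colorless tissue and that reason for extra imaging does not apply.

Confirm that Ppib is well preserved in both regions, since uneven fixation could imitate a spatial difference. Draw a band of fixed width along the bone and a central region, excluding bone itself, folds and tears. Divide the dot count in each by its area, and subtract the corresponding dapB density. Look over a few detection overlays to make sure that debris is rejected and neighboring dots are split.

Summarize the results per mouse, and describe them as regional signal density, since you have not assigned dots to individual cells.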